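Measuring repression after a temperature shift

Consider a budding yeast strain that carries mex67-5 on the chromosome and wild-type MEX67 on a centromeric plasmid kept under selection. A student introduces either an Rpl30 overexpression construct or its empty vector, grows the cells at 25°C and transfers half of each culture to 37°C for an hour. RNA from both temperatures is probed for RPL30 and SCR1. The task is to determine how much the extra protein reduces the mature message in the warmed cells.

The wild-type MEX67 plasmid complements the temperature-sensitive allele, so these cells continue to export mRNA at 37°C. The ordinary comparison with empty vector is therefore appropriate.

More care is needed when export actually stops. Transcripts held in the nucleus can then be degraded by the nuclear exosome, which depletes the control and conceals further repression. The usual remedy is to delete RRP6 and harvest while the control still has plenty of spliced RNA. Experience with that remedy varies between laboratories, so anyone using it should verify that it restores their own target. Here, nothing traps the message, and the deletion would only add an unnecessary RNA-processing defect.

Quantify the spliced band within the linear range of detection and divide it by the SCR1 signal in the same lane. Calling this value S, calculate repression as 1 − S(overexpression)/S(empty vector). Use the two 37°C samples together, because heat itself transiently lowers ribosomal protein transcripts. Repeat the calculation for the 25°C pair, and report the results as repression in cells with functioning export.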